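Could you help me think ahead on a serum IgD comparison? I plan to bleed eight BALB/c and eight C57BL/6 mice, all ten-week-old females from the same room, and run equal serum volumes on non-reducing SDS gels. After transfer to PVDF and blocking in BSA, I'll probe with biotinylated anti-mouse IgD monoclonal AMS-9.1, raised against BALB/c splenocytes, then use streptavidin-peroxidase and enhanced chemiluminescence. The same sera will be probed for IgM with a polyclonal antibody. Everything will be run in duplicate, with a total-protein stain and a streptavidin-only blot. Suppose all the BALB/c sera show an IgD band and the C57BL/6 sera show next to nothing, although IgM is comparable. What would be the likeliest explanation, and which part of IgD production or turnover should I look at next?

A monoclonal antibody recognises a single epitope, so its signal reflects both how much protein is present and whether that protein carries the epitope. Mouse immunoglobulin heavy chains come in inherited variants called allotypes, and an antibody made by immunising one strain with another's splenocytes picks out just such differences. AMS-9.1 is an antibody of this kind. It recognises IgD of the a allotype, which BALB/c carries, and does not recognise the b allotype of C57BL/6.

The likeliest explanation is therefore that your antibody cannot see C57BL/6 IgD. You would get that pattern even if the two strains had identical serum concentrations, or if C57BL/6 had more. Your controls would not reveal this. The total-protein stain checks loading and transfer, the streptavidin-only blot checks for signal independent of the primary antibody, and the IgM polyclonal recognises many epitopes on a different heavy chain.

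I would not pursue any part of production or turnover yet. Before bleeding the mice, switch to a reagent that recognises both allotypes, such as the rat monoclonal 11-26c or a delta-chain-specific polyclonal. Check that it works on non-reducing blots using spleen lysates from both strains, since both have abundant IgD-positive B cells. Running AMS-9.1 alongside should show the problem directly, with the C57BL/6 spleen lane staying blank despite containing plenty of IgD.

For the serum comparison, include a dilution series to confirm that the signal is proportional to amount, ideally with known quantities of each allotype. Serum IgD is scarce in mice, so you may need a sandwich ELISA or an immunoprecipitation step. If a strain difference survives with a reagent that detects both forms equally, it will then be worth comparing secreted and membrane delta transcripts and measuring clearance.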